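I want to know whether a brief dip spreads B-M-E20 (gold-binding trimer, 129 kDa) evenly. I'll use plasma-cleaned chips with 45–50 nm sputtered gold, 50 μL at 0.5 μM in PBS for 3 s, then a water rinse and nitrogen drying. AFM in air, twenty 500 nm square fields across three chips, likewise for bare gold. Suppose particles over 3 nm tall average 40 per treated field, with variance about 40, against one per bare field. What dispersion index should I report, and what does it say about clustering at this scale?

If this measurement misled you, the likeliest culprit would be the step that turns bumps into counts. Bare gold checks the background, but it cannot show whether a bump is one trimer or several merged by the tip or by drying. With an apparent diameter of roughly 20 nm, 40 particles cover only about 5% of a field, so chance merging should lower the variance-to-mean ratio only modestly. Hiding substantial clustering between fields would take much heavier crowding. Small, randomly scattered aggregates could still count as single particles, so check the heights before calling each one a trimer.

Gold grains could also pass your threshold, but one count per bare field against 40 is too little to matter.

Report a dispersion index of about 1.0, calculated as variance divided by mean, or 40/40. With twenty fields, an approximate 95% interval is 0.6 to 2.1. This is consistent with random Poisson deposition at about 160 particles per square micrometre, with no detectable clustering at the 500 nm scale. The dip spreads particles evenly in that statistical sense, although the index does not establish regular spacing or exclude mild patchiness.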